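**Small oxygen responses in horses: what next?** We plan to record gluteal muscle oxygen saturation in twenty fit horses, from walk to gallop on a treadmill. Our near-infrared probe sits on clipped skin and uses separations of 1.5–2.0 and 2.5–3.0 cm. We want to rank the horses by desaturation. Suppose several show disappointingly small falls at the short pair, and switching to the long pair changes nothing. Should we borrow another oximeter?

**Best answer:** All those readings would be taken through the same covering. When measurements have a step in common, a fault there shifts them together, and they go on agreeing. Cell biologists face this when timing the export of proteins released from a tether. If starvation slows the release, every cargo on that tether looks delayed, even with normal transport.

Your common step is the light's passage through skin and fat. Calculating saturation from the slope of log signal against distance largely cancels thin pigment. Fat, however, fills part of the volume both pairs sample. In human thighs it changes less than muscle during exercise, and probably blunts both falls even in lean athletes. In horses this is only a suspicion, but you could end up ranking them partly by fat cover, whichever oximeter you used.

Borrow an ultrasound scanner instead, and measure fat thickness under the probe in every horse. For each pair, regress the fall on thickness and report the slope's confidence interval. A negative slope supports dilution, while a flat one across similar horses is inconclusive. Also compare total hemoglobin between pairs. Muscle holds more than fat, so a higher long-pair value suggests layering even when the saturations match.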